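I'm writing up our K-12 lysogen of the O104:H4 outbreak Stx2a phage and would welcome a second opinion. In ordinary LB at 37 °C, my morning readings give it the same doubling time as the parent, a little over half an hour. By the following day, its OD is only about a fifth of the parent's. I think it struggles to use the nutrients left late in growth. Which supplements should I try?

Hold off on supplements, because your cells may have grown and then burst. This lysogen can crash shortly after entering stationary phase, ending near 10-30% of parental OD, probably through induction without any added trigger.

First, follow the entire 24 hours and calculate 1 − final/peak. Then, in every medium, measure ΔCt = Ct(phage) − Ct(chromosome) in the exponential starter and final whole culture. The fold increase is 2^[ΔCt(starter) − ΔCt(final)]. A large value alongside falling OD supports induction, though indirectly.

Keep your conclusion specific to this phage, since uninduced 933W lysogens can yield no detectable plaques.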